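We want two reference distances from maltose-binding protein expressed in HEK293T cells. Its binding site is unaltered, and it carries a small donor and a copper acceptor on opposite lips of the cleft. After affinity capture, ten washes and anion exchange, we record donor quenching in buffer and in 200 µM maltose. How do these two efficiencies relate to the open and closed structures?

Most people would equate buffer with open. But the signal is a mixture, E = (1 − f)E_open + fE_closed, where f is the closed fraction. Buffer gives E_open only if f ≈ 0. A wash-resistant host ligand, suspected but unidentified, can hold f near 1, so both readings equal E_closed.

Introduce W340A to empty the pocket. Then f ≈ [maltose]/(280 µM + [maltose]), and reaching 0.97 takes 10 mM. Use zero and 10 mM as endpoints, once titration confirms a saturable change of about the predicted size.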